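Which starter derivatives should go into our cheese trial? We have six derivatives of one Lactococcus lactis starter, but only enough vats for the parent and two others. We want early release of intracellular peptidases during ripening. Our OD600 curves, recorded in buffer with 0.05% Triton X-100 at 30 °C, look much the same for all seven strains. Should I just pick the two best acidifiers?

Hold off on allocating vats, because your shortlist depends on a tie that the assay may have created. Triton permeabilizes every strain's membrane, so derivatives that differ there can give matching curves. Leaving it out at 30 °C may not help, as lysis is often too weak.

Rescreen with **plain buffer at 37 °C as a main comparison**. Take three independent mid-exponential cultures per strain, wash them, and suspend them at OD600 0.7 in 50 mM potassium phosphate, pH 7.0. Run each with and without 0.05% Triton on one plate at 30 °C and another at 37 °C. Record OD600 every quarter of an hour until there is appreciable lysis, and convert blanked values using 100 × (1 − ODt/OD0).

Compare each derivative with the parent under the same condition. Among adequate acidifiers, shortlist those whose extra lysis exceeds culture variation on two separate days. If all lyse well and still tie throughout, choose on acidification.

Support for this screen is limited to one strain family, and warm buffer need not predict cheese. Measure peptidase release during ripening to check.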